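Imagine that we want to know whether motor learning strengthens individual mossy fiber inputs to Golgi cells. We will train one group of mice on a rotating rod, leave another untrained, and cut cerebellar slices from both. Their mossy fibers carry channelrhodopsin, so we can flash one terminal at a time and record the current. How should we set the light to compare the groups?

Let each terminal tell you. Turn up the energy until its response levels off, and measure there. At this synapse in mice, barely effective flashes are followed by smaller, later currents, so using them would understate strength and could distort your comparison. Not every lab sees this alike, so interleave dim, plateau and no-light trials in both groups. Ask whether dim successes match plateau ones in size, and whether the small events outnumber those in darkness. Unless the sizes match, compare trained and untrained mice on their plateau amplitudes.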